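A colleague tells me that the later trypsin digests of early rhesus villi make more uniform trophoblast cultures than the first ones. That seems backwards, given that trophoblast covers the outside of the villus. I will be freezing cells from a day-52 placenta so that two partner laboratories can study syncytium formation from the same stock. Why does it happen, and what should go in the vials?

The cause has not been worked out. Trypsin might free tissue layers in sequence, or the first digests might contain so few healthy cells that a minor stressed or double-positive population dominates the culture.

You can choose your cells without settling that. Once separated on Percoll and plated, harvests 4–8 are over 90% positive for cytokeratin 7 (CK7) and negative for vimentin, compared with about 40% for harvests 1–3. The gap comes from cells expressing both, possibly trophoblasts themselves, which form about half of the early culture. The stromal influx you might expect from longer digestion does not appear in the cultures, where vimentin-only cells stay around 1%.

Take eight successive harvests from minced, rinsed villi at 37 °C. Begin with two stationary 10 min incubations, in 0.1% and then 0.2% trypsin, and follow with six of 30 min in 0.2% with agitation. Plate a sample after Percoll and co-stain at 24 h, since CK7 without vimentin would conceal double-positive cells. Fill both laboratories' vials from harvests 4–8, in 10% DMSO.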